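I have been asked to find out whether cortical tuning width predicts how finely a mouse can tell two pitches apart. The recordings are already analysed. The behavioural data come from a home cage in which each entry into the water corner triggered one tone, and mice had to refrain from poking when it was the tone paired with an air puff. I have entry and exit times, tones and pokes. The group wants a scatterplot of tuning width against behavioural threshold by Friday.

These logs gain a row whenever a mouse enters, even if it is only dashing through. Scoring dashes as withholding inflates false alarms and raises thresholds, so my correlation could partly reflect restlessness.

I'll first plot safe-visit durations, with and without pokes. If there is a distinct brief, almost pokeless peak, I'll fix a cutoff covering it and drop all shorter visits, whatever the tone or response, before estimating thresholds. Some quick exits may be real avoidance, so the group gets two scatterplots, one filtered and one unfiltered.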